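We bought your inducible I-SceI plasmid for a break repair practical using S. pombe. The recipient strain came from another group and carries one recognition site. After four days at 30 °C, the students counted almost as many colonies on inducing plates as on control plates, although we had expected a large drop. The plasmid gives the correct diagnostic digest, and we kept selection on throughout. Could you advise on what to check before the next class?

Please check the inducing plates first. If your construct uses the nmt1 promoter, thiamine represses it, so these must be EMM without thiamine or yeast extract. Induction also takes about 16 hours, so wash the cells three times and grow them without thiamine for 20 to 24 hours before plating. Use 15 µM thiamine for controls.

Next, amplify across the site from the uninduced strain and several survivors, then sequence or digest with commercial I-SceI. A faulty site before induction calls for a fresh isolate, while changes or loss only in survivors show that cutting worked.

Also ask the other group where the site is and what survival they see, because flanking repeats or a donor sequence can allow repair with little killing. So can a site near a dispensable chromosome end, which cells can lose and replace by recombination. If so, score marker loss instead, where available, or request a strain with an internal site such as lys1. A trial run before class should settle it.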